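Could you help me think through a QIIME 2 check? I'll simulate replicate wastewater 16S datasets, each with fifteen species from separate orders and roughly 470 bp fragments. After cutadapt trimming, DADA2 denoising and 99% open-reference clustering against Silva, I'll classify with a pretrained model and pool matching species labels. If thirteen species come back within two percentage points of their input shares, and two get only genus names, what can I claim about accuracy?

Let's start with what our readout responds to: read counts attached to the names a classifier gives to sequences. A correct share needs reads to survive processing and then get the right label, so we ask what else could produce or hide that agreement.

Could 99% clustering merge species? Over 470 bases, it joins sequences differing at about four or five positions. Species from separate orders typically differ at dozens, so ours are far too distant to merge. Clustering could still replace a variant with a nearly identical Silva sequence carrying a relative's name or no species name. That could contribute to the two genus-only calls, as could a fragment that simply cannot distinguish close relatives. Classifying the unclustered variants would separate those explanations, but the thirteen correct calls stand either way.

Could we be losing reads? If we simulate paired reads, a 470 bp fragment leaves little overlap at 2 × 250, and failed merging could remove longer amplicons. But substantial selective loss would drag those species down and inflate the rest. With even inputs of about 6.7% each, our tolerance allows relative errors of up to about 30%, so modest bias could hide there, while wholesale loss could not. For a species put in below 2%, the tolerance says little.

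Now suppose the pipeline had no real species resolution. We would see genus-only labels or wrong names across the board. Pooling matching labels only adds counts together, so it could not manufacture thirteen correct names at the right shares.

We can therefore claim that, on these simulated communities, the pipeline identified 13 of 15 species, about 87%, with abundances within two percentage points. The other two were resolved only to genus, and count as unresolved rather than misidentified if those genera are correct. That validates the computational workflow for well-separated taxa, without measuring its performance on close relatives, organisms missing from the reference, or extraction and PCR bias in real wastewater.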